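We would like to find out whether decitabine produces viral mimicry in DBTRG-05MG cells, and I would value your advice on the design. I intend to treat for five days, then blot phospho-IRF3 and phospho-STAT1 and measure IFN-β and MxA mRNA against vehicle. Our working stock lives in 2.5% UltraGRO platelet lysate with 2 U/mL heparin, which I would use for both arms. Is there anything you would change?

A vehicle well records whatever the medium does to the cells, and yours raises STAT1, STAT2 and IRF3 phosphorylation in this line within two days. The leading explanation is that the lysate sets off a type I interferon response, with heparin and the lack of serum as less likely contributors. You would be looking for viral mimicry in cells whose pathway is already on, and fold change over vehicle would not show that.

Run both arms in 10% fetal bovine serum (FBS), omitting lysate and heparin. This lowers the baseline under all three explanations. Ideally, begin with cells that have no lysate history.

To use your working stock, first compare it, undosed, in its present medium, FBS, and FBS containing 2 U/mL heparin. Take triplicates at 24 and 48 hours for phospho-STAT1, IFN-β and MxA, and add interferon to parallel wells as a positive control. Judge everything against cultures raised solely in FBS. Should the signal stay up, two or three FBS passages may settle it, but retest and change stock if they fail. Start decitabine once the baseline matches that reference.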